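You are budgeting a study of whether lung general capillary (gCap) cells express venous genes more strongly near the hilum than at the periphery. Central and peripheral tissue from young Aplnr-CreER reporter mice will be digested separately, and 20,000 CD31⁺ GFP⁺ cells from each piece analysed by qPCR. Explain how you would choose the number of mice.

Model answer: The comparison applies one selection rule to sources of different composition. Unintended cells admitted by that rule may then differ consistently between groups, and replication only makes the resulting bias more precise.

Central tissue contains the large veins. If it yields more labelled venous cells, enough mice will establish a convincing capillary gradient even where none exists.

Sample size must therefore wait for a validated sort. Aplnr-CreER labels veins and arteries, large ones included, which account for about 4% of labelled cells in sections. The planned samples are only gCap-enriched, however much Gpihbp1 they contain. For each region, pilot a CD157⁻ Kit-high gate against fluorescence-minus-one controls and check that Slc6a2, Amigo2 and Gja5 fall relative to the parent. As venous expression is itself the question, use single-cell profiles to confirm that the gate rejects venous cells and retains gCap cells. Then calculate mouse numbers from the variation in paired differences under that gate.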